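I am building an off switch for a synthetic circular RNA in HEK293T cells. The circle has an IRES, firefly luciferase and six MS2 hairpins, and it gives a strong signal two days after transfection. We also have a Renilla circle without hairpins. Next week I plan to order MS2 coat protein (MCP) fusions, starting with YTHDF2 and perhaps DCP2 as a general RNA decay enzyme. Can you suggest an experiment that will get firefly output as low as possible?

Order MCP-CNOT7 and MCP-DCP1A as your lead constructs. Expect either to leave about a tenth of the output or less. YTHDF2 is likely to leave more than half, although that estimate comes from circles backspliced in cells and is only a rough comparison.

It seems odd to use deadenylation and decapping factors on RNA without ends, but catalytic substrate says little about tethered activity. CNOT7 represses even when inactivated, and DCP2 is a poor bet despite working with DCP1A. The effective proteins may bring in other machinery, but the mechanism is unsettled.

Here is how I would run it.

1. Digest both circles with RNase R, then inspect them on a gel for surviving linear RNA.
2. Make the effectors and Flag-MCP as capped, polyadenylated mRNAs. Stay with synthetic circles, since a plasmid reporter also lets effectors act on splicing or the linear precursor.
3. Plate 20,000 cells per well in a 96-well plate. A day later, give replicate wells 100 ng of RNA at 6:1:1 effector, firefly and Renilla.
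4. Read at 48 hours. Remaining output equals firefly/Renilla with the effector divided by firefly/Renilla with Flag-MCP.
5. Repeat with a firefly circle lacking hairpins, which should escape repression, and check that raw Renilla counts hold steady.
6. Titrate the better effector downward and sample earlier times to find the lowest useful dose and the onset.
7. If you want to claim decay, run RT-qPCR across the junction. Less protein with the same RNA points to translational repression, though endosomal RNA can mask a loss. Use CNOT7 D40A only to ask whether catalysis matters, never as a negative control.

Support for synthetic circles comes from a single reporter system, so this run must confirm that your IRES and hairpin placement work. Do not assume complete shutoff. If both leads disappoint, try TOB2, CNOT2, CNOT4 or ZC3HAV1, which have plasmid-based support.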